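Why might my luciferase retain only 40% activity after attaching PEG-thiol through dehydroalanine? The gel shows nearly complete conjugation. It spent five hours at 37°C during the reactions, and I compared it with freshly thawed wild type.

My best bet is the five hours at 37°C, especially if this is firefly luciferase, which readily inactivates at that temperature. Fresh wild type also differs in the mutation, chemistry and PEG, so you can't yet blame the conjugation.

Assay fresh wild type, fresh cysteine mutant, mutant taken through a mock reaction with the same solvent and desalting, the Dha intermediate and the conjugate. Spin them first and match soluble protein concentrations, since handling losses can look like lost activity. The step where activity falls identifies the cause.

If the mock is low, work at 20 to 25°C with 10% glycerol, following Dha formation by mass because elimination will be slower. If that step needs 37°C, keep it brief and do the PEG addition cooler.

If the fresh mutant is already low, move the site to a surface loop away from the substrate pocket. A drop at the Dha stage suggests that native cysteines reacted too, or that the site tolerates Dha poorly. Intact mass will reveal extra modifications, which call for less reagent or replacing exposed cysteines. If only the conjugate is low, try a shorter PEG or another site.

Should heat prove unavoidable, use a thermostable luciferase, or PEG-maleimide at pH 7 overnight at 4°C if you don't need the Dha linkage.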